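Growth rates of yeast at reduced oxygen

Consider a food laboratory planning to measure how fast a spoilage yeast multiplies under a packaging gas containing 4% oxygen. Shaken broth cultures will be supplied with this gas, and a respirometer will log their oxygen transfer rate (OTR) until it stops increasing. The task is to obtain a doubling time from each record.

A rising OTR need not mean exponential growth. In Methylococcus capsulatus on oxygen-poor gas, the rise slows hours before the plateau, so fitting the whole climb underestimates growth rate. Whether yeasts behave likewise is unknown. Plot ln(OTR) against time and compare where linearity ends with where OTR flattens. Run several filling volumes too, since transfer limitation makes larger fills plateau lower, near their calculated ceilings. A sharp corner needs no allowance. If the curve rounds, fit only the first straight rise, and divide ln 2 by its slope for the doubling time.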